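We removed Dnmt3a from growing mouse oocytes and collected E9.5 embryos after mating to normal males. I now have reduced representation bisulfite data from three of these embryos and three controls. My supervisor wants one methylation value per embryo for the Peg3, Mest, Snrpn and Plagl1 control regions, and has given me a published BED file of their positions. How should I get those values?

Published boundaries of imprinting control regions are approximate, and your libraries sample the genome in patches. A deeply sequenced patch of imprinted DNA can therefore sit between two BED entries or just past one. A simple intersection would drop it and make the locus look uncovered.

Run the differential test before intersecting, using 20 or more reads per embryo, a change of at least 25 points and q ≤ 0.01. Then draw all covered CpGs at your four loci, including gaps and about 2 kb on either side.

You are looking for runs that are half methylated in controls and largely unmethylated in each mutant. Join entries bridged by such a run. Where a run crosses an edge, move the edge to where the pattern or coverage stops, and no further.

With the same coordinates for every embryo, calculate 100 × methylated reads / total reads per CpG and average all adequately covered sites, including nonsignificant ones. Show your supervisor the original and revised values with site counts. Any revision that changes a conclusion deserves fresh embryos or allele-specific data, because these samples also chose the edges.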